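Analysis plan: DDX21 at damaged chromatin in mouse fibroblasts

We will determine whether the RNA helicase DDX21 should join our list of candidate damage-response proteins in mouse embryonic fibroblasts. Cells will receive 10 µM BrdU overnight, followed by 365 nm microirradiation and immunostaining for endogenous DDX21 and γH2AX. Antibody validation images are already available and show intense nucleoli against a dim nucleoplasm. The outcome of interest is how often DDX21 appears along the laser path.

Direct scoring could wrongly exclude DDX21, because bright nucleoli can obscure stripes and may leave little protein free to reach them. The primary analysis will therefore use cells given actinomycin D one hour before irradiation to release the nucleolar pool.

Support for this step is qualitative and comes from EXOSC10 in HeLa cells, so we will pilot it. Titrating around 40 nM, we will select the lowest concentration that reduces nucleolar and increases nucleoplasmic DDX21 in unirradiated fibroblasts. The dose must remain selective for RNA polymerase I, since polymerase II inhibition impairs EXOSC10 recruitment and might do the same here. Ethynyl uridine labelling will check that nucleoplasmic transcription persists.

Dishes will be staggered for equal exposure, with drug present during imaging, and fixation times will include 30 minutes. The endpoint is the percentage of γH2AX stripes containing DDX21, from 20–30 cells per preparation in three experiments. Drug-only dishes will establish background γH2AX, and irradiated drug-free dishes will be reported alongside. We will not assume that intensity or kinetics match untreated cells, and subsequent repair assays will omit the pretreatment.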